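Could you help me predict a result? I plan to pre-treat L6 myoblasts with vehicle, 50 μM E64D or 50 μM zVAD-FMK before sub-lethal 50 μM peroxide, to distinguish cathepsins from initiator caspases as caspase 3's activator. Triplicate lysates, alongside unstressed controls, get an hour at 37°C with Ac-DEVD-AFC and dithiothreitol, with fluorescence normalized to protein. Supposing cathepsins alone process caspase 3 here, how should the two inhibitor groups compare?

If cathepsins alone process caspase 3, E64D should prevent the peroxide-induced rise in DEVD cleavage. Caspase 3 is also a cysteine protease, but E64D targets papain-family enzymes and calpains and essentially spares caspases, so that drop would reflect an upstream block.

The difficulty is zVAD-FMK, which is not selective for initiator caspases. It binds covalently to the active site of caspase 3, the enzyme you are measuring, and neither dilution into lysate nor dithiothreitol will reverse that. At 50 μM it also inhibits cysteine cathepsins such as cathepsin B. It will therefore suppress your signal whichever protease lies upstream. To test the initiators, knock down caspases 8 and 9 instead, and blot for cleaved caspase 3 alongside the activity assay.

Expect both inhibitor groups to fall well below peroxide plus vehicle, with E64D near the unstressed level and zVAD-FMK as low or lower. The zVAD-FMK group will look inhibited even though initiator caspases play no part, so this comparison cannot separate the two routes.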